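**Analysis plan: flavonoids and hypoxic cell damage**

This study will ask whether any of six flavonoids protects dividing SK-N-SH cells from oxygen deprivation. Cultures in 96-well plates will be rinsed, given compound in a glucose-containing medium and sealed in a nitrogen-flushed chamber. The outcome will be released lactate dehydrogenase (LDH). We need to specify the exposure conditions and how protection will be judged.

**Exposure.** The deoxygenated medium will contain 10% fetal calf serum by default, with 48 to 72 hours under 95% N2/5% CO2. Dosing in serum-free medium can leave this line largely uninjured, making useful flavonoids look inactive.

**Preliminary run.** Because the effect of serum removal is inconsistent across laboratories, we will first cross serum presence with oxygen status at one seeding density, sampling at 24, 48 and 72 hours. If neither medium yields injury, we will examine chamber leaks, duration and growth state.

**Outcome.** Serum contributes LDH and alters growth, so each condition will have its own blank and lysis maximum. Release will equal (sample − blank)/(maximum − blank). Injury will be hypoxic minus matched normoxic release, and protection will be its reduction relative to vehicle.

**Controls.** Cycloheximide at 5 µg/mL will serve as the protective control. Slowing translation protects these cells in serum, so we will measure protein synthesis before assigning any hit a more specific mechanism.

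**Decision.** Screening will use full serum unless the preliminary run shows clear, equal or greater injury without it.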